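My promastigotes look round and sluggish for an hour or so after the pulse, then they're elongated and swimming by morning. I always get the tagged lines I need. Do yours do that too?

I don't have cultures of my own, but yes, that's normal for promastigotes. The pulse briefly makes the membrane leaky, so the cells lose ions, take up water, round up and slow down while they recover. Elongated swimmers by morning and the right tagged lines mean your conditions are working, and I wouldn't change anything.

Keep moving them promptly into warm medium, pipetting gently and letting them recover before adding drug. It would only be worth investigating if most were still round the next day or your yield of lines began to fall.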